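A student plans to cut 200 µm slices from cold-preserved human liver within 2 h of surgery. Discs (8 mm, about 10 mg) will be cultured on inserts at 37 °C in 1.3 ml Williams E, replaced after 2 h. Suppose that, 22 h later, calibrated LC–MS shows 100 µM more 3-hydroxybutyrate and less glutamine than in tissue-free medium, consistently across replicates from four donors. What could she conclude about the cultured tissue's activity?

Let's follow a hepatocyte through this. It loses its blood supply, sits in the cold, runs down its ATP and is then sliced and rewarmed. Damaged neighbours leak their contents, and much of that leaves with the medium change at 2 h. Our cell then spends 22 h within about 100 µm of a surface, a reasonable distance for oxygen supply on an insert. So is it working during that time, or just releasing what it already held?

We can size that up. An extra 100 µM in 1.3 ml is 130 nmol of 3-hydroxybutyrate from 10 mg of tissue. To supply that from storage, the slice would need to hold roughly 13 mM after the first medium was discarded. Liver would more plausibly start at around a millimolar or less, and this small molecule washes out readily. Carryover is far too small, so the cells must have made most of it. A somewhat oxygen-poor centre could favour 3-hydroxybutyrate over acetoacetate, but the ketone skeleton still has to be synthesised.

Meanwhile, glutamine in the warm medium slowly decomposes by itself. Provided the tissue-free medium was incubated alongside, it suffers the same loss, so we can attribute the extra depletion to the tissue. Enzymes leaking from damaged cells might contribute, but the early change removes much of that material, and uptake by surviving cells is the likelier explanation.

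She can conclude that the slices were metabolically active in culture, with net ketone body production and net glutamine consumption. The 3-hydroxybutyrate output averages roughly 0.6 µmol per gram per hour and points to functioning hepatocyte mitochondria, probably drawing on stored lipid and ketogenic amino acids. Because this is a 22 h total, it doesn't establish a constant rate or normal in vivo function, nor that glutamine supplied the ketone carbon.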